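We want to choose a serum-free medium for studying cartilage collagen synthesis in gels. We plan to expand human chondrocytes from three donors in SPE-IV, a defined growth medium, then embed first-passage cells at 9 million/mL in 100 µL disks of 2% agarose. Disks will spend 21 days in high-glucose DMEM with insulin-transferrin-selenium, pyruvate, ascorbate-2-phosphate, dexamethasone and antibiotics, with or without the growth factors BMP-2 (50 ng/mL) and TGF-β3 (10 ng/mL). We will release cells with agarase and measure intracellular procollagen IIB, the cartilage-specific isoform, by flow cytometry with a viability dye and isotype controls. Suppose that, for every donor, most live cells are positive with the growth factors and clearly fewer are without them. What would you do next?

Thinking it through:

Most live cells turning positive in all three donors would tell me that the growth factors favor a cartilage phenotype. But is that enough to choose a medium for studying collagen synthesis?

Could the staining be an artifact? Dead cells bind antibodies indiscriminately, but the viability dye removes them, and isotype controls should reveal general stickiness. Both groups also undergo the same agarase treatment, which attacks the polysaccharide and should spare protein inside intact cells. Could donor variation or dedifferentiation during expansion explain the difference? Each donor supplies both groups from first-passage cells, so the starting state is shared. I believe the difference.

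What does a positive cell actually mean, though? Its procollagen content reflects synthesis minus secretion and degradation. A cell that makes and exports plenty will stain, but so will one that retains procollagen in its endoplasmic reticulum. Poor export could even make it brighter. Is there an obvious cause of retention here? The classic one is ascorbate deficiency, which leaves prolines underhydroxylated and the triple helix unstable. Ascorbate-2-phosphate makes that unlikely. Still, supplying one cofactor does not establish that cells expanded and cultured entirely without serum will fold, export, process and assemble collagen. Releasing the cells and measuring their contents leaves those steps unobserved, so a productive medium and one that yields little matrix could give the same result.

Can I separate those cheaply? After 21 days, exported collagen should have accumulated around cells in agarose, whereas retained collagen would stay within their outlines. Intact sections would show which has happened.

But would either picture change the choice? The aim is to study cartilage collagen synthesis, and the growth factors give clearly more cells making the right isoform in every donor. Sparse matrix at day 21 would not make the other medium better. How quickly that collagen is exported is something to study in the chosen medium.

Could the live cells be an unrepresentative remnant after three weeks without serum or attachment? These are chondrocytes, which normally live rounded, apart from one another and without a blood supply. Agarose suits that way of life, and nothing in the result suggests that they are struggling.

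I would adopt the medium with 50 ng/mL BMP-2 and 10 ng/mL TGF-β3 and start the synthesis experiments. If deposition matters to your later questions, fix a spare disk from those runs for type II collagen staining as the work proceeds. With three donors agreeing, I am confident that this is the better of the two media.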